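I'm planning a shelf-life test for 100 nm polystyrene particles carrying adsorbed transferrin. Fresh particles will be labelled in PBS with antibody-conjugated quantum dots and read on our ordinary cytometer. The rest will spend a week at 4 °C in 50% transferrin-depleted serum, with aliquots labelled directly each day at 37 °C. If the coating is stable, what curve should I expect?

Your reference and your stored samples meet the antibody in different surroundings. Binding reports exposed sites, so a condition that conceals them imitates a loss of material. Histologists meet this when routine fixation hides nitric oxide synthase in hippocampal neurons, probably by masking its epitopes, and cells containing the enzyme score as negative.

For you, the concealing condition is serum, probably through proteins that gather loosely around each particle. Even a perfectly stable coat should give a steep fall at the first serum point and then a low, flat line. You could mistake that for failure overnight.

Labelling in 50% serum yields about 5–20% of the buffer signal, although free transferrin is depleted and the epitopes are still there. So wash each stored aliquot and label it in PBS, including one taken just after adding serum. A stable coat should then stay near the reference, and any that doesn't needs a gel to check for exchange or further adsorption. Also label fresh particles in PBS, wash them and read them in serum to test for optical interference. Run everything near 10¹² particles/mL, so that many particles contribute to each event, and match that concentration after every wash.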